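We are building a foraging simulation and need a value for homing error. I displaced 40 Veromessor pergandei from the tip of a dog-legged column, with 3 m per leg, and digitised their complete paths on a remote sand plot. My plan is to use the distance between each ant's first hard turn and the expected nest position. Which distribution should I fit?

Check those endpoints first. That turn may begin the second leg, even without scent or landmarks, so using it could inflate your error. Measure headings from each turn and apply a Rayleigh test (Z = nr², for n ants and mean resultant length r). If they cluster and their 95% confidence interval includes the inner leg's homeward bearing, treat that as support for retracing, even when ants turned only halfway to the bend. Fit your distribution using the turn after which headings scatter. Few colonies underpin this pattern, so verify it in yours.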